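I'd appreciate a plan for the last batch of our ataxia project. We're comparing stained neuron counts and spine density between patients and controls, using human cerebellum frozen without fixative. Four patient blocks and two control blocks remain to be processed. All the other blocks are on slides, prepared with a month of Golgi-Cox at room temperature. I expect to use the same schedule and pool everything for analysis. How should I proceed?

Use the same schedule. For a new counting project on this tissue, I would choose 30 days in ice water, because a month at room temperature reveals far fewer neurons. What decides your case is that the rest of the comparison has been stained warm. Chilling the last six blocks would change their neuron and spine counts, and since most are from patients, a processing difference could pass for a disease effect. Keeping one temperature avoids that confound.

1. Trim the remaining blocks to the thickness used before.
2. Make up the same recipe, with your normal precautions for mercury and chromium salts.
3. Process patients and controls together in the dark at room temperature, matching the earlier duration and solution changes.
4. Section and develop them as before, then code the slides.
5. Count at the same depth with the same criteria, blind to diagnosis.

Describe the outcomes as counts of stained neurons and spines, state the incubation conditions in your methods, and analyse this batch together with the others.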